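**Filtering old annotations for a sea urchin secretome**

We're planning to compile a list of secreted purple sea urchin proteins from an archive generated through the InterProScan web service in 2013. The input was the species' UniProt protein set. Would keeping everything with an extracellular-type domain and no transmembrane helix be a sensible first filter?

**Best answer**

What stands out is that UniProt sequences went into the 2013 web service. Such exact matches could come back without their terminal helices, which would let anchored proteins into your secretome. How far this reached beyond the proteases in which it was noticed is unsettled, so retest your negatives.

Take everything that passes your filter and analyze the full sequences directly with SignalP and TMHMM. Keep the proteins that have a signal peptide and no membrane helix outside it.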